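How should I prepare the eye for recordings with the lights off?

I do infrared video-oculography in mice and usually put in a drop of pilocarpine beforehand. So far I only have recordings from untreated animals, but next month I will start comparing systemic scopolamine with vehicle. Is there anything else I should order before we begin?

Add brimonidine 0.2%/timolol 0.5% drops (Combigan) to your pilocarpine, and give both in every session, vehicle and baseline included, so that only the injection differs. Pilocarpine works through the very receptors scopolamine blocks, which can leave the pupil too big to follow. Stronger drops or carbachol meet the same blockade. Brimonidine takes another route, cutting the noradrenaline release that drives the dilator muscle. Support for this is practical experience rather than comparative measurement, so first find the smallest dose that holds tracking in darkness under scopolamine, and watch for sedation.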